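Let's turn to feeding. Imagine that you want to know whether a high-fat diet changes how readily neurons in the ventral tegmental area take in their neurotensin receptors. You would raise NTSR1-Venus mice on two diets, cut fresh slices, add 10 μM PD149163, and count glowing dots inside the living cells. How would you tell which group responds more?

A slice physiologist would seize on the words "fresh slices." Live midbrain slices have those dots before you add anything, so final totals cannot tell you who responded more. Image each slice first and measure its gain. Try recovering it in the blocker SR48692, at 1 μM, right up to imaging; your agonist will still work. We don't know that this beats plain recovery, so compare both, blind, within animals. Keep the blocker only for consistently bigger gains, or lower baselines with equally quick, equally large gains. Then treat both diets identically and compare their gains.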